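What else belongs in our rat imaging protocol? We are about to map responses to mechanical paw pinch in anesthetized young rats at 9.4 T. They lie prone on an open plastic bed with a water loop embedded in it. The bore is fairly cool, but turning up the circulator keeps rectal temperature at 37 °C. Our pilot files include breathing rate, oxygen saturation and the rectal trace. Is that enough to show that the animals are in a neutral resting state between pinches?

Best answer: You also need the temperature where the belly touches the bed, directly above the loop.

A rat loses heat over most of its body, while your bed replaces it through one patch. Approximately:

contact temperature − core temperature = (heat loss − metabolic heat) / (contact area × conductance per unit area).

Cooler air or a smaller patch therefore requires hotter contact for the same rectal reading. In mice, conventional beds can reach 44–47 °C while the back stays near 35 °C. Heat nociceptors start firing around 40–42 °C, so your rest periods could contain continuous noxious input. Mouse figures will not transfer exactly to rats, so check your own rig:

1. Calibrate thin fiber-optic probes, including at a known temperature inside the magnet. Some read several degrees low at your field strength.
2. Put a rat in the bore with the usual coil and let its rectal temperature settle.
3. Measure between skin and bed over the pipes, at mid-trunk and at the front. Record back, scalp and air temperatures too. Keep the sites separate, since a mean conceals the hottest one.
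4. If any contact exceeds about 39 °C, cut heat loss so the water can run cooler. The best arrangement is a grid suspended in a chamber with independently heated floor and shell, with air near core temperature.
5. Confirm that rectal, back and belly readings stay within about 0.5 °C of target.
6. Report these alongside the stimulus. If you add thermal stimuli, measure them at the skin, which can be a couple of degrees below the thermode setting.

For the pilots, repeat the measurements with the original bed, coil and water settings, or state that skin temperature is unknown. Background heat might dampen pinch responses through diffuse noxious inhibitory control, although an effect of bed heat on fMRI has not been established.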